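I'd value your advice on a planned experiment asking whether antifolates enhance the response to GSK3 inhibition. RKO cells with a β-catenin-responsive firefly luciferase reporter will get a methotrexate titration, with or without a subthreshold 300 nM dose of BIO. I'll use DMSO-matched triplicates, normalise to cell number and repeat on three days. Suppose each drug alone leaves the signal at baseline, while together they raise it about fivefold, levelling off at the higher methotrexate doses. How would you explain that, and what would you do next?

The signal begins with β-catenin, which is normally phosphorylated by GSK3 and destroyed. Whatever escapes must enter the nucleus, join TCF and drive luciferase transcription. A subthreshold dose of BIO slows destruction without letting enough accumulate to register, so a second input that raises β-catenin or its transcriptional activity could produce a large response while doing nothing visible alone.

The message next becomes enzyme, which either decays or survives to generate light. Methotrexate could conceivably increase expression generally or stabilise luciferase. Either effect would need to approach fivefold and should also lift the signal with methotrexate alone, provided that baseline is above instrument background. The requirement for both drugs makes this unlikely.

Finally, light is divided by cell number. Methotrexate arrests division while cells can keep growing, leaving more protein in each counted cell, and dead cells may be lost before lysis. Enlargement might contribute up to roughly twofold, but it too should appear with methotrexate alone. Explaining the result through the denominator would require a large counting error confined to the combination, which raw luminescence and counts would readily reveal.

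The likeliest explanation is therefore real synergy, in which DHFR inhibition sensitises β-catenin signalling to partial GSK3 inhibition. The plateau fits saturation of DHFR inhibition, although limited drug uptake or a downstream ceiling could also produce it. The next experiment should test whether folinic acid reverses the enhancement and whether DHFR knockdown or a distinct inhibitor such as trimetrexate reproduces it. Rescue with thymidine and hypoxanthine would implicate nucleotide depletion. Substituting CHIR99021 for BIO would confirm the role of GSK3, while a mutant TCF-site reporter and endogenous AXIN2 would confirm pathway specificity. Blots for total and phosphorylated β-catenin would then show whether methotrexate acts on its stabilisation or further downstream.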